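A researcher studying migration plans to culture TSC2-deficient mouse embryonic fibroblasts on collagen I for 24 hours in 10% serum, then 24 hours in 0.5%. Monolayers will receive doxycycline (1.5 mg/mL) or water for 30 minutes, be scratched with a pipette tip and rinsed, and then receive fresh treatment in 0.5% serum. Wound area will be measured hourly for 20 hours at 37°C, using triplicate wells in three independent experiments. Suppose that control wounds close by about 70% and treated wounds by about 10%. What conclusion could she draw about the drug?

The concentration sets the scale of the problem. Doxycycline at 1.5 mg/mL is about 3 mM. Plasma levels during treatment are a few µg/mL, and cell experiments on metalloproteinase inhibition typically use a few to tens of µg/mL. This dose is roughly 30 to several hundred times higher. Mitochondrial translation is already impaired in those lower ranges, and 20 hours at millimolar levels is likely to be outright toxic, particularly with only 0.5% serum to bind the drug.

The medium is also affected. DMEM, for example, contains about 1.8 mM calcium and 0.8 mM magnesium, so this chelator is present in an amount comparable to both together. It could substantially lower the free ions needed for integrin attachment to collagen and for cell junctions, and may precipitate. The usual hydrochloride or hyclate salt also adds acid. A water control reproduces none of this.

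Reduced division alone is a weaker explanation. TSC2-deficient cells can keep cycling in low serum, but probably manage well under one doubling in 20 hours, while fibroblasts crawling at roughly 10–20 µm per hour from each edge can cover much of a typical scratch. Arrest would therefore be unlikely to reduce closure from 70% to 10%. Dying or poorly attached cells could easily account for the whole difference.

She could conclude only that 1.5 mg/mL doxycycline prevents most wound closure, most likely through toxicity and disturbed adhesion. The result would not demonstrate a specific effect on migration. She should check whether 1.5 µg/mL was intended, inspect the images for rounding and detachment, and repeat at roughly 1–30 µg/mL with live/dead staining and cell counts at 20 hours. Slower movement of tracked, viable, well-spread cells would then support a migration effect.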